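Standardising a test does not standardise the organisms entering it, because earlier conditions leave lasting states.

Protein-producing yeast is often held in slow continuous culture before being shifted to almost no growth. A longer hold can raise its maintenance demand for sugar and reduce later survival, although every culture has nominally reached steady state. The reason is unknown.

In winter wheat, fluorescence from freeze-thawed leaves predicts field survival poorly just after hardening, and better in late winter. Natural frosts may be needed to prepare the photosynthetic membranes. In each case, samples that look equivalent differ in what they have lived through.

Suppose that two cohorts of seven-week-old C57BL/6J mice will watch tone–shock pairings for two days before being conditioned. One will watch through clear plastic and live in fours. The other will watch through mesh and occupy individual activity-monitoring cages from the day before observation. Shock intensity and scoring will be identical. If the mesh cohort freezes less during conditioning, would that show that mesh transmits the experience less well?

The cohorts differ outside the apparatus as well as inside it, and such differences can persist into a measurement. The monitoring cages correspond to the extended hold or the sampling season, and freezing to the final assay. Those cases share only a pattern with this one, so the direction must come from the mice themselves. Here housing would count against the mesh, and a perfectly good partition might be rejected.

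On limited evidence, and for no established reason, isolating C57BL/6J observers from 24 hours before observation reduces their subsequent fear acquisition. Its reputation for increasing social motivation is no protection. To compare partitions, give up the individual monitoring and keep both cohorts in stable groups of about four for two to four weeks. Return them to those groups between sessions, and separate them only for procedures, including about 15 minutes before conditioning.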